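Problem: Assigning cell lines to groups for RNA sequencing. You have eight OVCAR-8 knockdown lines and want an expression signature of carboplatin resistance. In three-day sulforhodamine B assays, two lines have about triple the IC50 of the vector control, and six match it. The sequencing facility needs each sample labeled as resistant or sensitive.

Action: Retest with 120 hours of carboplatin before labeling those six as sensitive. Curves that coincide at 72 hours can later separate by tenfold or more, and resistant lines in your sensitive group would dilute the signature.

Probable cause: Damaged cells can arrest for days before dying, and they stain alongside survivors. Close replicates do not remove this bias, and two early positives do not clear the other lines.

Procedure:

1. Expose all lines and the vector control for 72 and 120 hours in parallel, in at least three independent experiments.
2. Seed so that untreated wells grow throughout, fix a plate at dosing, and add lower doses.
3. Normalize to each line's untreated wells at each time, then divide its IC50 by the control's.
4. If a ratio changes, check for unequal growth and confirm by colony formation after washout.
5. Assign groups using both durations.

Limits: Evidence for this masking comes from one cell line, so let your own time course establish its size and timing.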